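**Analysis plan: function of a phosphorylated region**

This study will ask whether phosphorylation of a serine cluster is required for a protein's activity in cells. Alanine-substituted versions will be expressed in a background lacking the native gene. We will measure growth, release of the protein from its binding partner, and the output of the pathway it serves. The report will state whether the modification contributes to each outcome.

The customary analysis compares wild type with a mutant lacking every serine and treats no difference as evidence that phosphorylation is dispensable. That inference is unsafe, because complete replacement can conceal defects that partial replacement reveals, as it does in the yeast assembly factor Ltv1. Whether our protein behaves this way is untested, so a normal full mutant alone will count as inconclusive.

The main comparison will therefore cover several different partial mutants, built in the same round as the full mutant. Each will be compared with wild type, the deletion and the full mutant on all three outcomes. Subsets will be analysed separately, since their effects can differ. The most defective subset will also be made with glutamates, as an imperfect mimic of phosphorylation.

Where a partial mutant is defective and the full mutant is normal, we will test for bypass by asking whether the full mutant removes the need for the kinase. We will report that pattern as evidence that the cluster affects function, and name the subsets that expose the defect.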